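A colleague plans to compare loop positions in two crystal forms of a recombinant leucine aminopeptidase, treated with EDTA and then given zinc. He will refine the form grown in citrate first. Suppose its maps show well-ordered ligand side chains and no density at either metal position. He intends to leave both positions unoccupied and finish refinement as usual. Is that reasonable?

Yes. Trouble arises when density at a metal site is named after the salt that was added. Trypanosoma brucei acidic leucine aminopeptidase, for example, can contain what is most likely manganese despite EDTA treatment and added zinc, which is why occupied sites call for X-ray fluorescence.

Here neither position has density, so there is no element to misidentify. Crystals grown in citrate can lack one or both ions, and this model needs no spectra or additional wavelengths. He should leave both sites empty and complete the refinement as planned.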